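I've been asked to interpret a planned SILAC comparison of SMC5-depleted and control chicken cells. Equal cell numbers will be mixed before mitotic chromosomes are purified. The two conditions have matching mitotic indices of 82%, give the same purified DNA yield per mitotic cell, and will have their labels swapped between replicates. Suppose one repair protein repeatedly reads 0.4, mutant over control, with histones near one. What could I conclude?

A chromosome protein is being removed ahead of a rough purification, which raises the possibility that the ratio measures survival. Condensin depletion behaves that way: its chromosomes, probably fragile, come through about half as well, so their proteins all seem reduced after early mixing. That case calls for separate isolation and DNA matching before histone normalization.

But the distortion requires one population to be recovered less efficiently, and our DNA yields are equal. Balanced histones would agree, and early mixing is known to work for SMC5 depletion.

I could conclude that isolated chromosomes carry about 60% less of this protein after SMC5 depletion, though not that SMC5 recruits it directly. I'll keep the early mix, normalize to H4 as usual, and report the decrease.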